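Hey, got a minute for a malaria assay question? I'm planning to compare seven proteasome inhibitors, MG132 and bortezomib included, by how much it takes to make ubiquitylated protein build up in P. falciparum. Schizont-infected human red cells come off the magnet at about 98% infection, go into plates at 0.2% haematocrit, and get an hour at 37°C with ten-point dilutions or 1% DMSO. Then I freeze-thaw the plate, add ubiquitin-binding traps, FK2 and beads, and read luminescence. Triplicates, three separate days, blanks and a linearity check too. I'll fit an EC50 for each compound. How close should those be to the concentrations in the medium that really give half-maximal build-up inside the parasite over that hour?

If I imagine these EC50s turning out wrong despite clean controls, I first wonder whose ubiquitin I measured, since FK2 and the traps recognise human conjugates too. Red cells retain proteasomes, but mature ones make no new protein and turn over little, whereas schizonts are synthesising and degrading it intensely. A constant host background only raises the baseline. To move the midpoint, the host would need a drug-induced rise rivalling the parasite's, which seems unlikely at 98% infection.

Next I wonder whether the cells soak up drug, particularly bortezomib, leaving less in the medium than was added. At 0.2% haematocrit there are roughly 20 million cells per millilitre. Allowing a rough 10,000 to 100,000 proteasomes each gives 0.3 to 3 nM. That would matter for an EC50 of a few nanomolar, but little at the tens to hundreds of nanomolar or more that I'd expect for one-hour build-up.

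Finally, could the signal change after thawing? Lysis dilutes the enzymes and ATP several hundredfold, so further conjugation should largely stop. Deubiquitylases can keep trimming, but the traps protect chains once added, and losing a similar fraction in every well shrinks the curve without shifting its midpoint.

So I'd expect your EC50s to be close to the true values, roughly within twofold, provided each curve reaches its plateau. I'd run it as planned, add the traps promptly on thawing, and report one-hour cellular potencies in that medium. Only a compound landing in the low nanomolar range would make me repeat it at lower haematocrit.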